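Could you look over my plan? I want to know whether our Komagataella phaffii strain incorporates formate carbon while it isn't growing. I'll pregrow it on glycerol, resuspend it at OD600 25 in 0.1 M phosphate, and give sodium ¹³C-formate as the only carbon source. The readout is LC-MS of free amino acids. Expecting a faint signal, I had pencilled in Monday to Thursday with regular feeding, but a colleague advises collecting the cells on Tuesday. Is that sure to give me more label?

Yes, under these conditions a 24-hour harvest gives more label than a 72-hour one. Labelling of free metabolites rises and then falls, even with repeated top-ups, and formate consumption slows after the first day. Thursday's sample would understate assimilation. Nobody has located the exact peak, but you don't need it to choose between those two days.

1. Prepare replicate suspensions as you planned, with matching flasks that will receive unlabelled formate. These give you the natural isotope background, which matters when the signal is faint.
2. Start the labelled flasks at 30 mM sodium ¹³C-formate and the controls at the same concentration.
3. At 7, 17 and 22 hours, measure the remaining formate and bring it back to 30 mM. The millimoles to add equal the shortfall in mM multiplied by the culture volume in litres. This timetable works, although it hasn't been compared with alternatives.
4. Quench and extract at 24 hours. This is the step that matters most, so arrange your Tuesday around it.
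5. Compare serine, glycine and aspartate with the controls. Methionine keeps its label while the others lose theirs, so it can make a late sample look sound.

The reason for the loss is untested. Formate may supply so little energy that the cells starve and release unlabelled biomass carbon into the free pools, or consumption of the sodium salt may raise the pH and slow uptake. The earlier harvest helps whatever the cause.

Should you later need a longer incubation, hold some cultures at pH 6 by acid titration and let others drift. Feed both sets throughout, and measure pH and those three amino acids at 24 and 72 hours. Adopt titration if only the titrated cultures retain their label, and stay with one day if both lose it.

For this experiment, start on Monday and harvest at the same hour on Tuesday.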